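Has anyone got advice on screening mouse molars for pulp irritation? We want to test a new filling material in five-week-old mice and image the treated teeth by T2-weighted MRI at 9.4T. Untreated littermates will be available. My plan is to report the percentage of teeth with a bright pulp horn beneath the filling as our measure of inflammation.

In young Sprague-Dawley rats at 7T, sound pulp horns are almost always bright without being inflamed, and mildly inflamed horns look much the same. Whether that carries over to your mice and scanner is unsettled, but it could make a harmless filling look irritating.

The reason isn't established. Cusp wear might increase water content, or young horns might simply be rich in water. You would proceed the same way in either case.

Scan treated teeth and untreated littermates identically, and score them blind. Stain a few sound teeth for CD43 and CD68, with a deeply carious tooth as the positive control. If sound horns are bright yet uninflamed, treat horn-only brightness as nondiagnostic. That would show you have the problem without explaining it. Otherwise, validate brightness against histology before relying on it.

Check cavity depth and exposure by micro-CT, and note any wider brightness or darkening around an exposure. These are workable signs in rat caries, though of unproven accuracy even there. Since you want to catch early irritation, make histology your endpoint.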